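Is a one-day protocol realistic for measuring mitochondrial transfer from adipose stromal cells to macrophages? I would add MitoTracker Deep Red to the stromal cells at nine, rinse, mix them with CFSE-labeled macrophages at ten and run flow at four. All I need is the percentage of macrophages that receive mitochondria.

Budget two days. Stromal cells stained at nine will still be losing dye at ten, and macrophages that absorb it will register as positive without receiving any mitochondria.

Label the previous morning instead, wash five times, and let the donors sit attached in plain growth medium for around 24 hours. Throw that medium away and give the harvested cells two more washes.

The case for this wait comes from limited imaging work, so test it on your cytometer. Macrophages given filtered medium conditioned by rested donors for six hours should show no fluorescence shift.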